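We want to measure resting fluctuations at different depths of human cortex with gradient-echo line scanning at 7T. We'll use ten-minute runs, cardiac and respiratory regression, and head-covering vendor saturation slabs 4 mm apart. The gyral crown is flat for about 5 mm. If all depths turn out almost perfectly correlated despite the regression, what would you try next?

Best answer: Nothing in your acquisition resolves position sideways, so you rely entirely on where suppression stops. Wide suppression bands taper off slowly, and whatever survives gets pooled. As your crown curves away, each apparent depth will collect several real ones. Shared signal inflates correlations, and you could mistake it for coupling between layers.

Before more denoising, measure the line, because stock slabs can leave it much broader than their spacing. A +4 mm gap yields 7–9 mm at some sites, while others must overlap the slabs to match that. Switch phase encoding on, keep functional timing, and collect an unsaturated reference. Work down from +5 mm, passing zero only while enough central signal is left. Expect 6–9 mm at best, since tightening also saturates the line. To fit your crown, move to two thin, sharp bands backed by two thick ones, which can deliver about 4 mm.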